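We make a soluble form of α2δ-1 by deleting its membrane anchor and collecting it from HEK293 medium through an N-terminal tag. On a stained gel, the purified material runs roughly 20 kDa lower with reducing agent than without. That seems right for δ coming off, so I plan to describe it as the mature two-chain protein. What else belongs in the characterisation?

You need direct evidence that δ leaves. Reduction usually slows a single chain, but this kind of construct can speed up by that much while remaining mostly uncleaved. The reason is unknown.

First, blot reduced and unreduced samples with a δ-specific antibody, keeping small products on the gel. Your N-terminal tag cannot help, because it stays with the large band either way. If the reduced main band carries δ, it contains uncleaved protein. A strong signal there with a faint band around 25 kDa suggests only minor cleavage.

Next, measure intact mass with and without reduction. Treat one aliquot with 10 mM DTT overnight at 4 °C, desalt both, and run linear-mode MALDI-TOF in sinapinic acid. Cleaved protein should lose about 11 kDa plus glycans, whereas uncleaved protein barely changes. Compare the aliquots with each other, since glycans confound comparison with sequence mass.

If blot and mass disagree, repeat the reduction under denaturing conditions. Until then, report both apparent sizes and describe the material as probably mostly uncleaved, pending direct testing.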